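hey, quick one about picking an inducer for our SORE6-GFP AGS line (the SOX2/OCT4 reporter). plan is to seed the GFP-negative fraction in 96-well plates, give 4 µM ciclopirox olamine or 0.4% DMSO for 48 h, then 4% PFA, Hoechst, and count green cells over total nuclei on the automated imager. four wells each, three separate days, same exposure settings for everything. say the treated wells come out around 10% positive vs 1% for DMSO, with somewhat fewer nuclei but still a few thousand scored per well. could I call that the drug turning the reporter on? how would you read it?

My first thought is whether something other than GFP could make the cells green. Ciclopirox is a small hydroxypyridone that absorbs in the ultraviolet, around 300 nm, so it should barely be excited by the blue light used for GFP. At 4 µM, followed by fixation and washing, it is an implausible source of bright cells. Stress can raise autofluorescence, but usually as a dim shift, so it would matter only with a threshold hugging background. Treated parental AGS cells would show that easily.

Next I wonder about selection, since ciclopirox chelates iron and slows proliferation. Could it simply spare the few positives left after sorting? Going from 1% to 10% that way would require total cell numbers to fall about tenfold with the positives unaffected. Somewhat fewer nuclei doesn't come close: even at 70% of the control count, there would be seven times as many green cells per well.

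So yes, I'd read this as ciclopirox turning the reporter on in a subset of previously negative cells, with some growth inhibition alongside. I'd report absolute green counts with the percentages. To go further and claim SOX2/OCT4 activity or stemness, I'd add the minimal-promoter control reporter and measure the endogenous factors.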